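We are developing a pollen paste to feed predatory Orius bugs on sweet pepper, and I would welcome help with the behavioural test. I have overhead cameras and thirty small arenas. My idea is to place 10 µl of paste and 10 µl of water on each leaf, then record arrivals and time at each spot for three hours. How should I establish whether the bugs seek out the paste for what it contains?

An arrival is recorded whenever a bug reaches a spot, whether it came for food or merely investigated a moist, visible lump. Your paste offers both, while water offers a poor imitation of the lump and soon dries. Fruit flies can visit plain agar several times as often as water, sometimes about as often as bait. That evidence is narrow, so the plan must check the response in Orius.

1. Make your main blank from agar and water, with no sugar, dye or preservative. Dissolve it by heating, dispense 10 µl while warm but not hot enough to scald the leaf, and let it set. Simply topping up the water may not be enough.
2. Pilot it without bugs. Start at 1–2%, which is an unvalidated range, and adjust until it resembles the paste in size and stays raised for three hours.
3. Divide the arenas between paste against agar and agar against water. This is the essential step: the first pairing tests your paste, and the second measures the blank's appeal. If the paste dries quickly, consider paste against water too.
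4. Put the two droplets on opposite sides of the leaf, randomise sides, and supply drinking water elsewhere. Test any seasonal forms separately.
5. Note drying times, but keep scoring the original positions, since residue may still be eaten.
6. Compare visits with a paired test, using arenas as replicates, and report the paste-to-agar ratio with a confidence interval. Model contact time separately, as it measures staying. Repeat for the period before drying.
7. Keep pairings separate. Visits to agar depend on its neighbour, so never pool blanks or multiply ratios.

If agar beats water but the paste does not beat agar, attraction to its contents remains unshown. That does not prove equivalence or rule out feeding, and even a positive result would not establish attraction across a glasshouse.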